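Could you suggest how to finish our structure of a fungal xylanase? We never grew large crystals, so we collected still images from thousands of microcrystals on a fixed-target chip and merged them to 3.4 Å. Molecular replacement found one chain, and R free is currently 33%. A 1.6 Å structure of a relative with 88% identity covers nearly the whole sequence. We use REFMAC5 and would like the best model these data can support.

First set MAKE HYDROGEN NO. Riding hydrogens cost no parameters, yet at resolutions worse than 3 Å they usually add about half a percentage point to R free. Leave X-ray weighting automatic.

Generate ProSMART restraints from your relative and run 40 cycles without jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Then relax that output into your data for 20 cycles with only jelly-body restraints added, at sigma 0.01.

The hydrogen effect may vary with program version, so check it with otherwise identical runs.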